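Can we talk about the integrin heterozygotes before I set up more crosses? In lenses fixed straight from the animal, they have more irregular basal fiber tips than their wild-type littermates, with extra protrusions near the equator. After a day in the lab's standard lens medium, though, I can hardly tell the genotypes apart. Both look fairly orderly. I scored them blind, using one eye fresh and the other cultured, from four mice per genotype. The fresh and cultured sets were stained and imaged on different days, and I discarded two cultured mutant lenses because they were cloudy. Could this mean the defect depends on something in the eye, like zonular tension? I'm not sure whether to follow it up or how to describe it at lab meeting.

It's worth following up, but I'd suspect the medium before zonular tension. Check the recipe for serum and especially FGF2, which at 5 ng/mL or more suppresses basal protrusions and could tidy both genotypes. Also, discarding two of four cultured mutants may have removed the worst affected, and separate staining days could alter protrusion visibility.

Before expanding crosses, use about six available mice per genotype, culturing one lens in standard medium and its partner serum-free with 1 ng/mL FGF2. Omitting FGF makes even wild-type tips irregular. Include fresh littermate controls to check that this dose keeps wild types near normal, process everything together, and record cloudiness as an outcome. If the defect persists only in low FGF, the standard medium is masking it. If it disappears in both, try 0.5 ng/mL, then culture with zonules and ciliary body attached, though that only partly preserves tension.

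At lab meeting, say, "Fresh heterozygous lenses have more irregular tips. The difference wasn't evident after culture, but only two mutant lenses were scorable, and the medium may mask it."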